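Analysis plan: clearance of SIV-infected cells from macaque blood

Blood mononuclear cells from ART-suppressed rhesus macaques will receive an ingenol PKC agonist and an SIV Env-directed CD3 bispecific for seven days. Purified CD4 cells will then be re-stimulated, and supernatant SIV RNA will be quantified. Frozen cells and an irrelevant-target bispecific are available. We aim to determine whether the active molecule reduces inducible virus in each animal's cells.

The usual analysis compares active and control bispecifics, both with agonist, but may miss killing if the agonist has already lowered the second response. Evidence for this is limited and comes from human cells, so we will check it in every macaque with vehicle and agonist-only cultures.

Before viewing active-arm results, we will flag animals whose agonist-only/vehicle RNA ratio falls below one by more than replicate variation. Where flagged animals show no active-versus-control difference, killing will be recorded as undetermined. All animals will be reported, both pooled and grouped by flag.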